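When does "no effect" stop being true? In adenine-requiring yeast, a bacterial protease sent to mitochondria leaves its tagged targets almost untouched while adenine is plentiful. Once adenine runs low, it degrades them, for unknown reasons. Something that seems idle may simply have been tested without the condition under which it acts.

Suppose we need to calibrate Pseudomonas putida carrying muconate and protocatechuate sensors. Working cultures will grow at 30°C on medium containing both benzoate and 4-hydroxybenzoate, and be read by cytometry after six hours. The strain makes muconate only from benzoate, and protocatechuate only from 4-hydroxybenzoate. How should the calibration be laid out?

Each feed looks irrelevant to one sensor, yet an influence on a response stays hidden until that response is running. As the protease needs low adenine, 4-hydroxybenzoate might need benzoate to show an effect, making separate calibrations misleading.

In Corynebacterium glutamicum ΔcatB, quinate cannot become muconate and gives no muconate signal alone, but just 0.1 mM amplifies the response to benzoate. Deleting qsuB, which diverts quinate carbon to protocatechuate, removes the effect. Pseudomonas may show a rise, a fall or neither, so check.

1. Choose unsaturated doses that permit normal growth.
2. Read both channels with neither feed, each alone and both, in biological replicates.
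3. For muconate, divide (both minus 4-hydroxybenzoate alone) by (benzoate alone minus neither). Independence predicts 1.
4. If the ratio differs, calibrate in the mixture and verify muconate by HPLC.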